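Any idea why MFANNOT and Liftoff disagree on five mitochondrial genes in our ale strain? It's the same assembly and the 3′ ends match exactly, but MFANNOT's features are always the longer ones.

The tools are probably choosing different start codons. Liftoff transfers the reference boundaries, whereas MFannot predicts them from your sequence and, under table 3, accepts ATA as a start. ATA is not an established initiator in yeast mitochondria, but it is common in the AT-rich flanks, so genes get extended upstream in frame.

If you used table 3, check whether the five begin with ATA and rerun MFannot with table 4 (`-g 4`), which has the same stop codons. Keep only the coordinates, since that run's proteins will have the wrong residues at CTN and ATA.

Translate both tools' versions with table 3 and align them to the curated S288C proteins. The pattern should tell you which case you have:

1. If MFannot's protein overhangs the N terminus and Liftoff's matches, MFannot has probably overextended it. Keep the conserved ATG unless you have direct evidence for another start.
2. If MFannot's matches and Liftoff's is short, the transfer missed a divergent 5′ end or first exon, most plausibly in COX1 or COB. Check Liftoff's coverage and partial mapping flags, and keep the MFannot model.
3. If the proteins are identical but the features still differ, you are probably comparing different feature types. Compare CDS coordinates only.

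If any of the five are RNA genes, compare their DNA with the reference's mature ends instead, and check tRNAs with tRNAscan-SE in organellar mode.

For anything still ambiguous, align several other Saccharomyces strains, take the start they share, and note the alternative. RNA-seq coverage will rarely settle it, because these transcripts have long untranslated leaders.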